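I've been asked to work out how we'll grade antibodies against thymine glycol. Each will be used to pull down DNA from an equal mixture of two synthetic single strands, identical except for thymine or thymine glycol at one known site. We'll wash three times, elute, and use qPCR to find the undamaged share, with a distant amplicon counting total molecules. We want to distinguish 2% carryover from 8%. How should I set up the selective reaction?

I need one species to stay silent because it's hard to copy. But hard to copy doesn't mean impossible, and when the supposedly silent species is in great excess, its occasional copies can outnumber those of the rare one.

A good eluate will be nearly all glycol strands. With primers on either side of the site, those would amplify at about 6% of the normal yield. My 2% and 8% would read as roughly 8% and 14%, so an excellent antibody would look mediocre and a fourfold difference would shrink below twofold.

I'll therefore put the lesion under the primer, opposite an A in the next-to-last position, and let the 3′ base pair with the template base just 5′ of it. This overhang of one nucleotide suppresses damaged templates by five to six cycles, outperforming primers that finish earlier. A mismatch-like distortion is a plausible reason, though unproven. I'll use plain Taq, as proofreading would throw away all but about a cycle.

Since our sequence could favour another ending, I'll first try −1 through +2 against each pure strand. Even a 2% background equals my lower target, so I'll add ten touchdown cycles from 64 to 60 °C before thirty at 60 °C. Then I'll correct for the remaining background and confirm that prepared 2% and 8% mixtures read correctly before using any antibody.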